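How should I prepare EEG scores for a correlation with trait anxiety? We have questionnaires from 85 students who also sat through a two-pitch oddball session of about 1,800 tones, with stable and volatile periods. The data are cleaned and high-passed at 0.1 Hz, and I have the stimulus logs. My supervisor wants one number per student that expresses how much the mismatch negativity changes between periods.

Count every pitch change following at least two identical tones as a deviant, and use third tones in runs as standards. Compute deviant minus standard within each period, then subtract volatile from stable.

Avoid the customary five-tone minimum here. Its 50–60 trials per average give a convincing mismatch wave, but your score is smaller and carries about double the error. With your gentle filter, that noise could hide a real correlation. Two keeps about twice the trials. It isn't proven optimal, so commit to it beforehand and rerun with five to compare intervals.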